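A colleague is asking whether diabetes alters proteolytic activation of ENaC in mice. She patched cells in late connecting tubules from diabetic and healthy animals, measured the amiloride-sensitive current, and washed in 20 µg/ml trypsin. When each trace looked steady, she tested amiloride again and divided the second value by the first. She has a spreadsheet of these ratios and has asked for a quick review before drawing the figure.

These ratios cannot yet support the comparison. The trypsin response usually crests within 3–5 minutes and then falls, so a steady-looking trace may be well past its maximum. This segment also gains current without any enzyme. A difference between groups could therefore reflect waiting time or drift, and two readings per cell cannot untangle them.

She should repeat the recordings on a fixed schedule, with mock exchanges in separate cells from both diabetic and healthy mice. Trypsin-free solutions should contain 2 µg/ml soybean trypsin inhibitor. Cycling 4 µM amiloride with full washout should give readings at −3, −1, +1, +3, +5, and +7 minutes, with trypsin entering both solutions at zero. For each cell, she should divide the amiloride-sensitive current at +3 by that at −1, then subtract the mean ratio of the corresponding mock group.

The figure should show those corrected values, absolute currents, and overlaid time courses. This schedule has not been formally tested against plateau readings, and she should confirm the peak time in her own animals before committing to it.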